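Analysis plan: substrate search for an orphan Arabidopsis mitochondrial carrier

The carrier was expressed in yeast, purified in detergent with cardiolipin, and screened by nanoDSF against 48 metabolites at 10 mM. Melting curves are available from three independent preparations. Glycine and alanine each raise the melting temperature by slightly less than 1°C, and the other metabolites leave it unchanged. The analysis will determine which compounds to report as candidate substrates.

Glycine and alanine can stabilize carriers nonspecifically by roughly 0.5–1°C at 10 mM, so replication, chemical resemblance and an otherwise negative screen will not count as evidence of recognition. We will test both at 10 and 50 mM on the target and on phosphate, ADP/ATP and dicarboxylate carriers, matching buffer, detergent and lipid. For each protein, ΔTm = Tm(with compound) − Tm(without compound). Compounds that stabilize only the target, or stabilize it far more, will advance to transport assays. Otherwise, we will report no convincing candidate and expand the library.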